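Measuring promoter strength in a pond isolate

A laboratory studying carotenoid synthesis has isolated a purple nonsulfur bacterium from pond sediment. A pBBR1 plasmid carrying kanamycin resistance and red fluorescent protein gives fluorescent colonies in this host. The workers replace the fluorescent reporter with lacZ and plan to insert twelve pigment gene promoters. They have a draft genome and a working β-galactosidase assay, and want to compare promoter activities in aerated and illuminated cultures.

First establish which antibiotic keeps the lacZ plasmid in this host. A culture can grow under selection and give signal while most cells apparently lack the plasmid, making a strong promoter look weak.

The fluorescent colonies cannot settle this. In Rhodopseudomonas palustris CGA009, kanamycin maintains pBBR1 carrying the red reporter mRFP as well as gentamicin does, yet can leave less than one plasmid per chromosome when the cargo is lacZ or the origin is RSF1010. Gentamicin at 300 µg/mL is therefore the default in that strain. The evidence is limited to CGA009, so a new isolate needs its own comparison. Steps 1, 3 and 4 matter most.

1. Expose wild type to each candidate antibiotic under assay conditions. Record the time to growth arrest, then plate without antibiotic and allow ten days for survivors. Favor rapid, irreversible arrest.
2. Insulate the reporter with a terminator such as rrnC, or reverse the resistance cassette. Read-through from the marker can inflate signal severalfold.
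3. Pilot the exact origin, marker and cargo intended for the series, here pBBR1 with lacZ and each promising marker.
4. Extract total DNA at mid-exponential phase. Run qPCR for the marker and a single-copy chromosomal gene, using standard curves with 90–110% efficiency. Copy number equals marker copies divided by chromosomal gene copies. A ratio below one indicates poor maintenance.
5. Compare independent transformants and revived stocks. For any fluorescent constructs, also count dark cells by flow cytometry, since averages hide them.
6. Repeat in each growth mode, because copy number can change. Without oxygen, use the enzyme assay or RT-qPCR, as common fluorescent proteins will not mature.

If maintenance is poor, change the marker before raising the dose, which may only slow growth. Integration is another option, provided segregation is checked in each mode. Kanamycin remains acceptable if the actual construct passes.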